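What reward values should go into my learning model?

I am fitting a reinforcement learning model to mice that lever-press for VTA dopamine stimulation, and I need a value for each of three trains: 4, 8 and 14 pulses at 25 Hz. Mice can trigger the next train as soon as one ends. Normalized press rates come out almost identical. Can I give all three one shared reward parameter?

Best answer: That parameter might just encode maximum pressing speed, which even weak trains can sustain when continuously available. Before fitting, retest with a 1 s lockout from train offset, counting unrewarded presses too. If rates diverge, keep separate parameters.

Pilot the wait, since findings vary between labs: mice may quit at 3 s, whereas rats can persist at 20 s. Lengthen it slightly if everything stays high, and shorten it if everything collapses. Requiring 5–10 presses also deserves a pilot, although ratios can abolish responding and the supporting evidence concerns frequency in rats.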